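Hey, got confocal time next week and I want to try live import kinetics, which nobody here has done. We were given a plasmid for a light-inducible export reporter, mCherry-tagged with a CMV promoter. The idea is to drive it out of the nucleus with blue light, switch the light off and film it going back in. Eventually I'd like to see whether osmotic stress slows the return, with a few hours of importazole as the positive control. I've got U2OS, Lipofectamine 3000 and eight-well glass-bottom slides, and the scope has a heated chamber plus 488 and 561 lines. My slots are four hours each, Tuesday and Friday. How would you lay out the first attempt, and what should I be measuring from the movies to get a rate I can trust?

Use Tuesday to get a repeatable export and recovery cycle, and Friday for a small treatment pilot. I'm assuming the reporter is LEXY or similar, which responds over minutes.

Seed about 20,000 cells per well two days before each slot. Transfect the next day, trying 50, 100 and 200 ng per well for Tuesday. Keep the slide in foil, use phenol red-free medium (with HEPES if there's no CO2), and have the chamber prewarmed to 37°C. Find moderately expressing cells using only 561, since white light can activate the reporter.

With a 40x objective, focus lock and the pinhole at about 2 Airy units, record one minute of baseline. Then scan with 488 every five to ten seconds for five to ten minutes, starting at 1 to 2% power and increasing until export plateaus. Switch it off and image every ten seconds for 20 minutes, or until recovery levels out. Repeat the cycle to check for light damage, and film one field without 488 to measure bleaching. If export is poor, try dimmer cells and more frequent pulses.

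On Friday, run two wells each of untreated, DMSO, 40 µM importazole and 200 mM added sorbitol. Stagger dosing so each importazole well gets three hours, starting before your slot, and each sorbitol well gets about 15 minutes. Eight sequential movies won't fit comfortably, so image one of each first.

For each cell, measure background-subtracted nuclear and cytoplasmic means, correct for bleaching, and fit nuclear recovery to a single exponential. Report k, half-time (0.693/k) and the final nuclear/cytoplasmic ratio. Also take the initial nuclear slope divided by starting cytoplasmic intensity, which helps when export depth differs. Call k an apparent rate, because it includes ongoing export and the switch resetting in the dark. Track nuclear area too, since sorbitol shrinks cells and concentrates the reporter.

For the real comparison, aim for 20 cells per condition on each of three days, with days as your replicates.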